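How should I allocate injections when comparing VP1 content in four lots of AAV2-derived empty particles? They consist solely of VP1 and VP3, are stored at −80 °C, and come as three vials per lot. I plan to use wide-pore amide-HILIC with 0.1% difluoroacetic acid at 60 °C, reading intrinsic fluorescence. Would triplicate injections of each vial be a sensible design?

You are naming related proteins by elution time, so first ask whether two could share a window. If they do, one collects the other's signal on every injection, and replication cannot reveal it. Ordinary AAV2 suffers from this at 60 °C: some VP1 is integrated as VP2, which can roughly halve their ratio, so it should be run near 25 °C.

That error requires VP2, and your particles have none. There is no VP1/VP2 boundary to misplace, and VP3 elutes earlier and remains distinguishable on a hot column.

Keep 60 °C and your triplicates, and randomise the run order. Correct the areas for tryptophan count, average the injections within each vial, and compare lots using the three vial means.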